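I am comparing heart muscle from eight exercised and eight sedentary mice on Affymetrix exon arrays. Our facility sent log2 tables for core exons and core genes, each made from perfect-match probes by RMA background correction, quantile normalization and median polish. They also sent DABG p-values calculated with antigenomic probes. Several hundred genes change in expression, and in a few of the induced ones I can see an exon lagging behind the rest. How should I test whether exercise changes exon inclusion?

Subtract each gene's signal from the signals of its exons in every mouse, using the tables you already have. The difference between group means of those values is the splicing index, SI = ΔE − ΔG, and it is the right quantity for your question.

Lagging exons in induced genes would be suspect if the genes had been summarized with IterPLIER and the exons with PLIER. That combination tends to give genes larger changes than their exons, producing false skipping when expression rises and false inclusion when it falls. Your facility used RMA for both tables, so that mismatch is absent and there is no reason to reprocess the arrays.

Carry on with the standard analysis.

1. Calculate the exon minus gene values directly. The tables are already log2, so do not add an offset or take logs again.
2. Mark an exon as present in a group when its DABG p-value is below 0.05 in at least four of the eight mice.
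3. Restrict testing to uniquely hybridizing exons that are present in at least one group, and to genes with half or more of their exons present in both. You may also set aside genes expressed below the median.
4. Compare exercised with sedentary mice using a moderated t-test, and control the false discovery rate. With exercised minus sedentary as the contrast, a negative index indicates less inclusion after exercise.
5. As routine quality control, plot SI against ΔG and tally skipped and included exons for induced and repressed genes separately. Expect little correlation and splits somewhere between about 30:70 and 70:30.

If your lagging exons pass the filters and the test, read them as ordinary candidates for exercise-related skipping. As with any exon array call, confirm them by RT-PCR, using primers in the flanking exons so that both isoforms are visible.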